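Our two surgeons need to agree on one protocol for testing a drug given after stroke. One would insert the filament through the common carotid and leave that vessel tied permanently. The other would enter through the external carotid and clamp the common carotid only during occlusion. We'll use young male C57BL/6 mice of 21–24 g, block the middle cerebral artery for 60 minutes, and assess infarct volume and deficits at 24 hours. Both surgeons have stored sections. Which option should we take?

Let the stored sections decide, because both options share a risk. Closing the common carotid, whether permanently or just during occlusion, can also infarct the posterior cerebral artery territory. Affected mice have about double the lesion volume and worse deficits, so an uneven split between groups can distort your drug effect. This is established for young male C57BL/6 mice from Charles River at your timings. Results differ between labs, and it should not be assumed for other suppliers.

Ask someone blind to the operation to score about 20 brains per surgeon for hippocampal and thalamic infarcts, taking early deaths and exclusions into account. If one protocol produces none, use it and keep scoring, as a low rate could escape that check. If both produce them, try the following operation. It needs training and takes about 10–15 minutes longer than common carotid insertion.

1. Bring the pterygopalatine artery into view. Retracting the hyoid rostrally and dividing the occipital artery is one way to reach it.
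2. Place a temporary tie on the pterygopalatine artery. Without this, an open carotid allows collateral flow that makes the ischemia milder.
3. Advance a filament with a 1.5 mm coating through the external carotid. A 0.23 mm tip is workable at your weights. Avoid a 4 mm coating, which can produce posterior infarcts despite an open carotid, probably by covering the posterior artery's origin.
4. Leave the common carotid open for the entire occlusion. This is the central change, since it lets blood reach the posterior territory past the short filament. Verify a cortical flow drop of more than 80% by laser Doppler.
5. At 60 minutes, remove the filament and undo the tie.

Allocate pilot mice at random to this operation or the better of your current two. Should posterior infarcts persist, look at filament depth, carotid patency and the connection to the basilar artery. If they become rarer while the flow drop stays above 80%, have both surgeons adopt the open-carotid operation.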